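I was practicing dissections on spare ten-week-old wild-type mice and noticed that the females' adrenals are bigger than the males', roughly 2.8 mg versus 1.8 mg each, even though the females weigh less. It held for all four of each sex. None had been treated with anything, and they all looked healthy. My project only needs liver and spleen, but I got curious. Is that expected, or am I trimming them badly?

Yes, that's expected. Adult female mice have larger adrenals than males despite their lower body weight, and your weights are reasonable for ten-week-olds. Poor trimming would tend to add scatter, whereas you found a consistent split by sex.

The difference emerges around puberty, largely because androgens restrain growth of the male cortex. Females have a larger zona fasciculata, which makes corticosterone, and they also retain the X-zone, a layer next to the medulla. It disappears at puberty in males, but persists in females until their first pregnancy or regresses gradually with age. The size of the gap varies with strain.

If you want to check your technique, look at a gland under a dissecting scope. It should have a smooth, intact capsule without any whiter, glistening fat attached. Blot it briefly and weigh it promptly, because something that small dries quickly.

Nothing here calls for a change to your liver and spleen work, beyond the usual practice of matching groups by sex or analyzing the sexes separately. If you can remove adrenals consistently enough to spot a one milligram difference, your dissections are going well.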